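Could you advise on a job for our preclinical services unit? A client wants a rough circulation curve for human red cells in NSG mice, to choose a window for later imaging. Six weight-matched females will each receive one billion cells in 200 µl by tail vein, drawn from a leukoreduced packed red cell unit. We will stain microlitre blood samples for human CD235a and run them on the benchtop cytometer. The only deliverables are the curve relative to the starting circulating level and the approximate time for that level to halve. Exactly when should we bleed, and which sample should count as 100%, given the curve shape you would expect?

The schedule depends on what the host can still do to foreign red cells. NSG mice lack functional lymphocytes and haemolytic complement, but retain liver and spleen macrophages and upstream complement opsonization. Their tolerance of human leukocyte grafts therefore does not ensure red cell survival. A steep fall over minutes to a few hours, followed by a low tail, is the reasonable expectation.

The unit may add to that early loss, because storage-damaged cells are removed quickly. Leukoreduction does not prevent this, and the small amount of accompanying plasma and preservative is unlikely to govern clearance. A billion cells could partly saturate uptake, but a plateau cannot be assumed. A reference taken at 15 or 30 minutes consequently risks normalizing to survivors and overstating the halving time.

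Mixing sets the earliest useful sample. Mouse blood circulates several times a minute, so one to two minutes is sufficient. The dose should initially represent roughly 6% of circulating red cells, but variable injection success makes that calculation a poor baseline, even with matched weights. The 200 µl also expands blood volume temporarily, an effect that cancels when human cells are expressed relative to mouse red cells.

The injection site can carry residual inoculum, enough to inflate a microlitre sample, so early blood should come from elsewhere. CD235a antibody can agglutinate cells, but ordinary titration and dilute staining deal with this. Eight 5 µl samples remove only about 3% of blood volume, too little to distort the curve.

Bleed every mouse at 2, 5, 10, 20 and 45 minutes and 2, 6 and 24 hours, using the saphenous vein and staggered injections. Set each animal's 2-minute human-to-mouse red cell ratio as 100%, and interpolate the first 50% crossing. Rapid early loss is likely; halving within an hour is plausible but less certain.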